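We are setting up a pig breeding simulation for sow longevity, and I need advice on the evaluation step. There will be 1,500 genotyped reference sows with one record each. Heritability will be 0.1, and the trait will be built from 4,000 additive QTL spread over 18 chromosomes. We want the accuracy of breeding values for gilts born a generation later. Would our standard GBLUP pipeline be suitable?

Yes, use your GBLUP pipeline. A tuned random forest does outperform it in simulated pigs when an additive trait has about 50 QTL, and small reference sets and low heritability widen that gap. Your trait has 4,000 QTL, however, and QTL number largely decides which model wins. The forest's lead has vanished by 100, and it loses roughly 0.1 in accuracy between a few dozen QTL and several thousand, while GBLUP barely changes. Having few, noisy records does not bring that lead back.

Build the genomic relationship matrix from the markers of the sows and gilts together. Fit the sows' records with the appropriate fixed effects, and predict the gilts without using any records of their own. In each replicate, correlate the gilts' predictions with their true breeding values, and regress true on predicted values, expecting a slope near one.

Average both quantities across replicates and attach standard errors. You have no need to spend a replicate on forest tuning, so put all of them into the GBLUP evaluation.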